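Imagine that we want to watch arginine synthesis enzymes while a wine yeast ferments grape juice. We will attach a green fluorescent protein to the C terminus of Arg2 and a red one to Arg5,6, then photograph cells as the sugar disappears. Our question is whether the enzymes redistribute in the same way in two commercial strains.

Now, juice contains arginine, so healthy early growth proves little. Testing each fusion alone is also insufficient. In one S. cerevisiae background at least, epitopes on these two proteins are tolerated separately but together make arginine essential, and a single gene deletion changes which pair fails. We don't know that about our fluorescent wine strains, so we check each.

Wash two independent, verified double-tagged isolates, their untagged parent and both single fusions. Spot dilutions on minimal agar with and without 1 mM arginine. If both isolates match the controls, we ferment. Otherwise, we image each colour in its own strain.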